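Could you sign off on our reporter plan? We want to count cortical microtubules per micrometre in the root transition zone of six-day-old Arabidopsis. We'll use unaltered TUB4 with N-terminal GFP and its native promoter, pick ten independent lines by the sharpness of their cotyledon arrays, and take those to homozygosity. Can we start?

Position effects would be most people's concern, and ten independent lines cover them. Notice, though, that you will choose the marker in one organ and rely on it in another. A fluorescent subunit reveals a polymer only where cells incorporate it, and success in one cell type doesn't guarantee that elsewhere.

Your cotyledons will pass the test, because wild-type GFP-TUB4 incorporates in shoots. In roots it remains in the cytosol, so after generations of work your counts would fall far below the true density.

Please introduce T166A before transforming. Alanine at tubulin's position 166 gives strong root labelling, probably because it cannot be phosphorylated. Aspartate there won't help. Keep your promoter and tag, but choose lines by looking at the transition zone itself, ideally beside a wild-type fusion. Check the filaments against an independent label before counting them. These reporters are said to grow normally, but the evidence is qualitative, so also compare root elongation and twisting with untransformed seedlings.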